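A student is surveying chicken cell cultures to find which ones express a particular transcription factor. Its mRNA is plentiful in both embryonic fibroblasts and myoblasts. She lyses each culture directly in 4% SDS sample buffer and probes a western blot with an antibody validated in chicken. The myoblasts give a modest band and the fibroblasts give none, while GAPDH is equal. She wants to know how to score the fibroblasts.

**Question 1. Can she score them as making no protein?**

She cannot, because the blot shows only what her preparation recovered. Even 4% SDS can underreport a target and push low expression below detection. Equal GAPDH does not exclude this, since proteins can differ in recovery. Plentiful mRNA beside an empty lane should prompt her to test extraction with added salt before proposing any biological explanation.

**Question 2. How should she carry out that test?**

She should compare matched pellets lysed with and without 300 mM NaCl. Both buffers contain 4% SDS, 50 mM Tris-HCl pH 6.8, 10% glycerol, 5% β-mercaptoethanol, 1 mM EDTA and 0.01% bromophenol blue. In one, 0.6 mL of 5 M NaCl replaces the same volume of water per 10 mL. KCl is unsuitable because potassium precipitates SDS.

She harvests both cell types during exponential growth, washes them twice with cold PBS and splits each equally. She adds roughly 50 µL of buffer per million cells, keeps sonication and heating identical, and runs equal cell equivalents together. Salt may distort the lanes, so she quantifies each entire, unsaturated band relative to GAPDH. She then repeats the comparison with fresh cultures.

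**Question 3. What should she do with each possible outcome?**

The benefit of salt rests on qualitative evidence for RGC-32 alone, so her factor may not respond. In that case she keeps the ordinary buffer and records it as undetectable under these conditions.

If a band reliably emerges or strengthens, she adopts salt for the whole survey, confirms identity by knockdown, and checks for residual losses by varying the salt and re-extracting insoluble material. A specific fibroblast band means that those cells make some protein. Should it remain scarce relative to mRNA, she can use the new buffer for proteasome inhibition and cycloheximide chases, with a short-lived control and harvests before cell death. Stability without accumulation would indirectly support reduced translation.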